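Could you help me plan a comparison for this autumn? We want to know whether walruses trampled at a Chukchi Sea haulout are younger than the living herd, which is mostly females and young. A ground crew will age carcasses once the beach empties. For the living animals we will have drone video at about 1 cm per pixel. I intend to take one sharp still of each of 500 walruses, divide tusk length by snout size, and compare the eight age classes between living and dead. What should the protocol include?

A quick comparison would probably make the living herd look too young, which could hide some of any excess of juveniles among the dead. About a third of eight-class ages change on an equally good or better frame. Changes run both ways, but animals first put at 4–15 years tend to move older, most likely because unnoticed tilt shortens a tusk in the picture.

1. Keep the video and follow each walrus through many frames. About half can be aged only by going beyond one overhead frame.

2. Measure the frontal or side view most perpendicular to the camera. Keep looking after the first acceptable still, since a better view turns up about half the time.

3. Pool both living and dead into 0–2, 3–5 and 6+ years. You lose juvenile detail, but frames then disagree for only about one animal in twenty. Even an ideal view cannot guarantee the true age, because ratios at 4–5 and 6–9 years overlap by about half.

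4. If you hope to skip the search, test that shortcut on about 40 animals. Measure the first acceptable frame twice and an independently chosen best frame once, blind and shuffled. If frames differ no more than repeats do, one still will serve for animals with an acceptable view. If differences are larger but symmetric, average several good frames or pool. If best-frame ratios are consistently higher, search for all 500.

5. Flag any animals available only as stills and report their probable young skew. Perhaps three in ten of those placed at 3–5 would move to 6+, although that fraction is far from settled.

Base the trampling comparison on the three pooled groups, with the living herd aged from its best views.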